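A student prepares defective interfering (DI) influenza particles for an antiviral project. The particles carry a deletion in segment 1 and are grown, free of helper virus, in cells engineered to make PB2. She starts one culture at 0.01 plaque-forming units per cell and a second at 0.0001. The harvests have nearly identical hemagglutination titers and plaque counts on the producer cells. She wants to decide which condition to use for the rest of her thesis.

**Question 1. Do her measurements show that the harvests are equally potent?**

They do not. With PB2 coming from the cell, the DI segment is dispensable, and a particle without it should count in both assays despite being unable to compete with wild-type virus. At 0.0001, nearly every early infection begins with one particle, so any that lack the segment pass on that absence for several rounds. Higher multiplicity allows co-infection to put it back. Her second harvest could be over ten times weaker.

**Question 2. How can she find out what her particles contain?**

She should extend the comparison to 0.1, 0.01, 0.001 and 0.0001, taking each harvest at its own plaque peak before activity decays. She then uses RT-qPCR on released particles to obtain D, the DI copies detected with a junction-spanning primer, and S5 and S8, the copies of two essential segments. The ratio is R = 2D ÷ (S5 + S8). If S5 and S8 agree while R falls, segment loss is likely. Replicates are necessary because qPCR and plaque measurements can vary by 40–50%. RT-PCR of every segment will reveal new deletions, though clean bands cannot prove that all particles carry the DI RNA.

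**Question 3. What should determine her choice, and how far can she trust it?**

Interference should determine it. She should treat non-complementing cells with each harvest, include a challenge multiplicity of 0.01, and count released virus by plaques on non-complementing cells. A challenge of 10 can mask differences, and hemagglutination would count defective progeny. RNA content and plaque titer together support the choice, since abundant RNA at 0.1 does not guarantee potency.

The value 0.01 is only a starting point, with no established advantage over 0.001. The mechanism is inferred from bulk RNA in a single system, so she should check independent preparations and repeat the work with a new seed or scale. MDCK cultures with trypsin will also tell her little about interferon-mediated protection in animals.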